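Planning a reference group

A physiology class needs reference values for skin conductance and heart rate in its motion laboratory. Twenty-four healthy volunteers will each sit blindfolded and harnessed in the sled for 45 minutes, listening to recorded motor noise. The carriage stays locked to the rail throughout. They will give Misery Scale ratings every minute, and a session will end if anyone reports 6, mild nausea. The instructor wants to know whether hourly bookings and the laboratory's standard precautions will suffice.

Precautions should follow the exposure that people actually receive. When a sled oscillates provocatively for many minutes, most riders may become nauseated, and some retch or vomit within moments of first reporting it. An investigator must then stop before nausea or allow time and supplies for vomiting.

Here the carriage is locked. The volunteers feel no motion and see no moving scene, so nothing is driving motion sickness. The apparatus and rating scale alone do not justify borrowing a vomiting rate from moving sessions.

The ordinary plan therefore applies. Book hourly slots, provided that fitting and removing the sensors takes under 15 minutes, giving 24 hours of laboratory time. Obtain a starting rating, retain 6 as a general welfare limit, and release anyone who feels faint or asks to leave. Consent should cover the discomforts of the harness, blindfold and electrodes, and normal cleaning is sufficient.

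Finally, average each physiological measure within each volunteer, and report the group's centre and spread. Record any incidental symptoms alongside these reference values.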